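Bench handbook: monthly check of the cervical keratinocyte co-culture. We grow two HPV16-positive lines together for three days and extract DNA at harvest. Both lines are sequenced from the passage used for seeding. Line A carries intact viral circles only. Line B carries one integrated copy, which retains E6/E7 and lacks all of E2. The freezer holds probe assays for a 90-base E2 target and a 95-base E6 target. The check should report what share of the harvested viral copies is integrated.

E2/E6 ratios fall when integration interrupts or removes the E2 target. Breaks elsewhere go unseen, so unmapped samples need 1–2 kb amplicons spanning E1 through L1. Our only integrant lacks E2 entirely, so the short assays suffice.

1. Quantify each target against its own standard curve, because efficiencies differ.
2. Run each line alone, to confirm ratios near one for A and zero for B.
3. Report 1 − E2/E6 as the integrated share, because every copy supplies E6 but only circles supply E2.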